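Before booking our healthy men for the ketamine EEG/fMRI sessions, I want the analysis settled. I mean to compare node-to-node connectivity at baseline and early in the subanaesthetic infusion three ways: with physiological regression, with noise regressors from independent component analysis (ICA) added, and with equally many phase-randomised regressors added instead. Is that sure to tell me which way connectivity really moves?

No, it tells me whether my answer depends on the cleaning. I expect mainly increases from the physiological and randomised models, and mainly decreases with ICA. Any one alone would look deceptively clear.

That pattern would show that what ICA removes matters beyond the number of regressors. It is probably removing drug-related artefact, but neural signal may go too, so I can't declare it the winner.

I'll run all three. If they split, I'll try ICA first as my working analysis, publish the others beside it, and write that the direction depends on denoising.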